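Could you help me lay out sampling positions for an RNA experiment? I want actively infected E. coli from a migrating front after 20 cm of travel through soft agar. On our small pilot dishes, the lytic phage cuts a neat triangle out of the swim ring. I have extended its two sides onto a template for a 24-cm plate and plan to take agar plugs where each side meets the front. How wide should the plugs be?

Settle their position first, because both plugs could miss the infection. Leftover attractant in the killed region draws the two fronts together, so by 20 cm your triangle may have closed into one slender infected track.

Run an oil-covered pilot on the large plate for roughly 48 hours, starting near a corner. Subtract each photograph from the next and follow the opening at the leading edge. Once its width stops changing and infection and front advance equally fast, size your plugs to that zone. If the flanks have joined, sample the lagging notch between them.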